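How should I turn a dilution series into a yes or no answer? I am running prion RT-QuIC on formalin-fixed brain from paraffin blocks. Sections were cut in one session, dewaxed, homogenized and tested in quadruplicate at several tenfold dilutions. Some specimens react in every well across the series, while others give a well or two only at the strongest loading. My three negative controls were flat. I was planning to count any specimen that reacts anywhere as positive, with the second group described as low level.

Scattered wells at the top of a series arise in three ways: a truly weak case, a spontaneous reaction, or prions picked up from another block on the microtome. Fixed, embedded tissue can have roughly a thousandfold less activity than frozen brain, which encourages heavy loading. It does amplify at 10⁻² and 10⁻³, probably because dewaxing strips out inhibitors, but negatives may react there as well. Your rule would count all three sources as disease.

Some laboratories see quiet negatives at these concentrations, and the reason for the difference is unsettled. Three controls are too few to tell you about yours.

1. Deal with carry-over first. Trim off each block's exposed surface with a new blade, then collect sections with a second new blade. Rehomogenizing the old sections will not remove contamination.
2. Titrate known positives, some of them weak, and dozens of negatives from 10⁻² to 10⁻⁸ tissue. Process them identically, including any formic acid, which reduces seeding.
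3. Cleanly recut and retest any reactive negatives before choosing settings. Otherwise you may dilute further than necessary and lose weak cases.
4. Adopt the single dilution giving the clearest separation. Begin with 10⁻⁴, meaning 1:1,000 of a 10% homogenate, in PBS with 0.1% SDS and N-2 supplement. Add 2 µL to 98 µL of reaction mix in each of four wells.
5. Average each specimen's four fluorescence maxima, keeping reader settings constant. Call it positive if this exceeds the negatives' mean by more than five standard deviations and at least two wells rise.
6. When just one rises, add four wells and assess all eight. Recut doubtful specimens too, because chance reactions may fade while carry-over can return.
7. Test the finished rule on independent known specimens, as the evidence behind 10⁻⁴ is limited to one laboratory's human frontal lobe material.

Dilution can miss an occasional real case, so seek immunohistochemistry for specimens that still react only at 10⁻² or 10⁻³.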